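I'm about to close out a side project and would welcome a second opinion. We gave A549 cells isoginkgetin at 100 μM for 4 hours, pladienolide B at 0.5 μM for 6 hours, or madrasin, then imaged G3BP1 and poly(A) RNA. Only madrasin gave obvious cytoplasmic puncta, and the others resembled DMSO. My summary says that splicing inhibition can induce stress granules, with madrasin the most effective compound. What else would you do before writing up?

Hold that summary. Your two quiet compounds probably suppress stress granules, and you can only discover this by stressing the cells. Step 2 matters most.

1. **Identify the madrasin puncta.** G3BP1 and poly(A) occur in other assemblies too. Run arsenite-treated cells as a standard, and assess eIF3b, eIF4B and RPS6 individually with intensity profiles across puncta. Apply cycloheximide (100 μg/ml, 30 min), pretreat separate wells with ISRIB (5 μM, 3 h), and determine the phospho/total eIF2α ratio. Expect no enrichment, no drug response and no phosphorylation increase, in which case use "stress-like granules". Consider everything together, since some true granules lack eIF3 or need no eIF2α signal. These puncta have not been tied to splicing inhibition itself.

2. **Test the capacity to assemble.** Split DMSO and each drug into wells with and without 0.25 mM arsenite for the 30 minutes before fixation. Quantify percent positive cells and granule area at several times, nesting areas within replicates. Extend pladienolide B to 24 hours, because 6 hours tends only to shrink granules, whereas a day nearly eliminates them. Optimize for A549, since the evidence leans heavily on a single cancer line.

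3. **Confirm independently.** Look for agreement between isoginkgetin and pladienolide B, which act differently. Add SF3B1 siRNA, and repeat using thapsigargin.

4. **Probe the cause.** The probable explanation is a shortage of cytoplasmic mRNA, so measure that by FISH. Make sure arsenite still drives eIF2α phosphorylation and that removing drug restores assembly. Label with ethynyluridine, as lost transcription would also prevent granules.

5. **Attempt rescue.** Transfect mRNA before the challenge and expect incomplete recovery. Include transfected wells that get no arsenite, because mRNA alone can produce granules in up to half of otherwise untreated cells.

Your present images support only the statement that madrasin induces puncta containing G3BP1 and poly(A) RNA.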